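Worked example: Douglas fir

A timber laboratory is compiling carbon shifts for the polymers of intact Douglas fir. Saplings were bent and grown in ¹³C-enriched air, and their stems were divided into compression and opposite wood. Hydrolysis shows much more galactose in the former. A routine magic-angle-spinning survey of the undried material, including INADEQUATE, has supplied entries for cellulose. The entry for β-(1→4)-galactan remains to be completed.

A hurried entry would list galactan as scarce, or fill its missing shifts with peaks belonging to cellulose. Both errors follow from expecting the sharp signals of primary-wall galactan. In compression wood, this polymer can be relatively immobile and disordered without ever having dried. Selecting for mobility then misses much of it, and broad, overlapping lines interrupt the INADEQUATE connections even under cross polarisation (CP).

Support for this description is limited to severe compression wood in young plants of a single pine species. Begin, therefore, by comparing the fir's 1D CP spectrum with direct-polarisation spectra at delays of 2 s and 20 s. Narrow galactan lines favoured by the shorter delay justify direct-polarisation INADEQUATE. If the carbohydrate region remains broad, read each residue from its distinctive C4 by proton-driven spin diffusion (PDSD).

First, obtain matching 2D carbon CP-PDSD spectra of the two woods. The critical setting is a mixing time of 30 ms, which largely confines cross peaks to one residue, whereas 400 ms reaches adjacent polymers. Suitable conditions are 600 MHz, room temperature, 12 kHz spinning, 1 ms ramped contact, 2 s recycling and roughly 7 ms of indirect acquisition. Apply 50 Hz exponential broadening to both direct dimensions and a squared sine bell to both indirect dimensions.

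Next, remove the shared background. Slice each spectrum at 78.5 ppm for backbone galactose and at 69.5 ppm for terminal galactose, and evaluate:

Difference = compression slice − k × opposite slice.

Initially, k is the compression-to-opposite intensity ratio of cellulose C4 at 89 ppm. Repeat with larger and smaller values, rejecting features that wander.

Finally, look for a full galactose pattern in each difference. The backbone should give broad peaks near 105 ppm (C1), at 72–76 ppm (C2, C3 and C5) and near 62 ppm (C6). The hydrolysis data independently support enrichment. The subtraction itself cannot quantify it, since opposite wood has some galactan and a different overall composition.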